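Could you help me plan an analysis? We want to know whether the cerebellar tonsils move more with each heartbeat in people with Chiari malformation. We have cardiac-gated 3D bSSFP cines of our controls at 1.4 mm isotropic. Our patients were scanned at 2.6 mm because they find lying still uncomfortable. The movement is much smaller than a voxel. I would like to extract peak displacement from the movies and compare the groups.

First, rescan the patients at 1.4 mm. The appropriate estimator, phase-based optical flow, can overstate displacement with voxels coarser than about 1.8 mm, so your protocol alone could make patients look abnormal. Matching matrix size and smoothing will not rescue the comparison. Motion is inferred from brightness changes, and fluctuations in voxels mixing tonsil with cerebrospinal fluid may pass for movement.

That explanation is untested, and no correction factor exists. Before using any 2.6 mm data, scan a volunteer twice at each resolution and compare the resolution difference with repeat variability.

Then process everyone identically. Pad to one matrix and apply a six-orientation complex steerable pyramid, obtaining amplitude A and phase φ. Repeat the cycle five times and keep cardiac harmonics one to four in the phase changes Δφ. Find u minimizing Σ W·A²(∇φ·u − Δφ)² across orientations, the two finest levels and a Gaussian window W with σ = 6 mm. Mask motion above 1.5 voxels, convert to millimetres, and check heart rate and flicker before comparing apparent displacement.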